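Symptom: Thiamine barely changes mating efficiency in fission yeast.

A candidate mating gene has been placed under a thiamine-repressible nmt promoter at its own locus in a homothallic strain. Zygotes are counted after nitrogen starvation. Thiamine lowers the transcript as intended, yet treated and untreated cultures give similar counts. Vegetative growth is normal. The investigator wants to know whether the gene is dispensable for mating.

Possible cause: Swapping the promoter may have impaired mating before any thiamine was added, leaving little to lose. Neither healthy growth nor a wild-type amount of mRNA excludes this. Its frequency is uncertain, so test for it directly.

Action: Integrate a copy of the gene with its native promoter and terminator into the nmt strain. Count zygotes in this add-back, the nmt strain and the unmodified parent, in parallel independent cultures with and without thiamine.

Divide the untreated nmt value by the untreated parent value to get the baseline effect. Multiply that by the nmt strain's treated/untreated ratio to get the total effect. Thiamine can itself affect mating, so divide the total by the parent's treated/untreated ratio.

Reading the result: A low baseline that the add-back corrects implicates the gene despite the flat thiamine response. An uncorrected one suggests another mutation, a construct effect or a defective add-back. A baseline with a confidence interval tightly around 1 validates the original comparison, although residual expression could still support mating. Repeat with a second transformant.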